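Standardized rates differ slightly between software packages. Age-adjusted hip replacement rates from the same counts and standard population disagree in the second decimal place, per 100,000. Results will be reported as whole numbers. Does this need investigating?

No. A difference in the second decimal place per 100,000 amounts to less than one operation per million people. That will almost always vanish when you round to whole numbers, and it is far smaller than the uncertainty in the counts and population estimates.

The likeliest explanation is rounding along the way. One package may use standard population weights stored to a few decimal places while the other calculates them from the full counts, or one may round the age-specific rates before summing them. A substantive mismatch, such as different age bands or a different standard, would usually produce a larger gap for an operation as dependent on age as hip replacement.

Pick one package, use it for every rate in the report, and round only at the end. Calculate any ratios or percentage changes from the unrounded values. Occasionally a rate will straddle a rounding boundary, so that 184.49 in one package and 184.51 in the other become 184 and 185. That is harmless, and you can simply report the value from your chosen package.

If you also publish confidence intervals, they may differ more than the rates do, particularly with small counts, because packages default to different methods. The gamma and Dobson methods are both sound choices. Note the package, version, standard population, age bands and interval method in your methods section, and carry on with the report.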